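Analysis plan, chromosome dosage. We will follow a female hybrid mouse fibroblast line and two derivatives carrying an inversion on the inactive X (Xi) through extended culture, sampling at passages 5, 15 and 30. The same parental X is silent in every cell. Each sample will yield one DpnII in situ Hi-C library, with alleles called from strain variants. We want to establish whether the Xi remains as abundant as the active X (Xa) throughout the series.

The customary estimate would total all read ends per homolog and divide by the unedited line's ratio. However, contacts within a chromosome (cis) can inflate the Xi count, and refolded derivatives can be inflated more than their parent. That division could leave a false gain at every passage.

We will therefore measure dosage only from pairs joining different chromosomes (trans). Pairs must be deduplicated, have mapping quality of at least 30 at both ends, and not join Xi to Xa. Each end will be assigned by its own variants. Within each library, we will calculate:

Xi/Xa = (Xi ends / Xa ends) / (autosomal ends from the Xi's strain / autosomal ends from the Xa's strain).

Autosomes with clearly outlying allelic ratios will be omitted, and departures from 1 will be judged against the scatter of equally normalized autosomes.

Evidence for the bias is limited to DNase Hi-C, so we will also calculate cis and all-pair ratios for our protocol. An excess absent from trans will be treated as a probable artifact and checked against genomic DNA.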